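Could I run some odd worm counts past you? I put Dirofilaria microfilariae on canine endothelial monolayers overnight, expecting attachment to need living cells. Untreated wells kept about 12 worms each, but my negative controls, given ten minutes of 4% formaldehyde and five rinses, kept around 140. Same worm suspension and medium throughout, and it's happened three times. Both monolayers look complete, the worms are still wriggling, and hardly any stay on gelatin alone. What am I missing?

The likeliest cause is the fixation itself. Formaldehyde can make endothelium much stickier for microfilariae, and attachment may need little cell activity. This may not hold in every lab or species, so check it with Dirofilaria.

1. Fixation may create a binding surface by crosslinking or unmasking sites. To test for leftover reactive groups, quench with 100 mM glycine in PBS for 20 minutes, then block with 1% BSA for an hour. Don't count on this or lighter fixation to remove the effect.

2. Less likely, living cells may keep worms off or release them through surface turnover, nitric oxide or prostacyclin. Count at one, four and about eighteen hours to catch early binding followed by release. Reduced retention on fixed monolayers given conditioned medium or live cells on an insert would suggest a soluble factor.

3. Washing may remove worms more easily from live wells, sometimes with the few cells holding them. Film the same fields before and after gentle, warm washes, and count the worms recovered. Attached worms should thrash around a fixed anchor point.

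To test whether attachment needs active cells, treat unfixed monolayers with sodium azide for two hours at 37°C, then wash five times with warm PBS. Titrate to the lowest dose that inactivates them while leaving them confluent, probably in the millimolar range. Inhibition can reverse, so check metabolic activity and coverage after washing and at the end. Confirm normal worm motility to check for carryover.

I'd run live, azide-treated, fixed, fixed and quenched, fixed with both quench and block, and gelatin-only wells, in triplicate with matched serum, at an early and an overnight time point. If inactive and live wells agree within a preset margin across runs, attachment doesn't need ongoing endothelial metabolism. Lower binding after azide suggests activity helps, while higher binding favours a living defence. An increase confined to fixed wells points to fixation chemistry. Ten minutes of cold methanol, well rinsed, tests whether that is specific to aldehydes, but also alters the surface.

Meanwhile, use gelatin alone as your background control and treat fixed cells as a separate test of surface modification. If the result stays ambiguous, pretreat live cells with L-NAME or indomethacin, including worm-only drug controls because carryover could affect the parasites.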